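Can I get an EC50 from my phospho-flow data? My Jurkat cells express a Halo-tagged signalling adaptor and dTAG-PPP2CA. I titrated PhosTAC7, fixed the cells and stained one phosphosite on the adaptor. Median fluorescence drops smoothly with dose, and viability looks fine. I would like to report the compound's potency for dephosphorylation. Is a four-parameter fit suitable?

Co-stain for total adaptor before fitting. Chloroalkane bridges such as PhosTAC7 can deplete a Halo fusion without dephosphorylating it, which would produce the same curve. This depends on the target, so measure yours.

Subtract background, then plot total signal and phospho/total separately in cells expressing matched levels of active PPP2CA, inactive H118Q or dTAG alone. Fit the ratio only if its decline requires compound and active enzyme. Falling totals in all three lines indicate depletion. If the ratio also stays flat, keep PPP2CA, switch to bromoTAG-dTAG with non-covalent BDPIC, and repeat these controls.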